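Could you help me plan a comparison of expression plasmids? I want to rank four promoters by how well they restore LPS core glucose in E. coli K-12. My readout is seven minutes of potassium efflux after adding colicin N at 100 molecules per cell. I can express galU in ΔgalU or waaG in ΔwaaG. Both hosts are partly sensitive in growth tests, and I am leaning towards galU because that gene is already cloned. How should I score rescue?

Use ΔwaaG, even though it means more cloning. It lacks the enzyme that attaches the glucose and gives no efflux in a short run. ΔgalU loses only a precursor supplier and already responds almost like the parent, probably through residual glucosylated LPS. Even an empty vector would look like rescue there.

Their similar growth scores hide this difference, making ΔwaaG seem more responsive and ΔgalU less responsive than they are at the electrode.

1. Pilot the parent, empty-vector ΔwaaG and ΔwaaF under your exact conditions. ΔwaaF blocks an earlier transfer and is your safest negative.
2. Proceed only if the empty-vector host matches its untreated control in at least three independent runs.
3. Zero all traces at addition and subtract each strain's untreated drift.
4. Score rescue as the construct's corrected initial slope divided by the parent's.

A little receptor may be enough for nearly full efflux, so examine the LPS directly before ranking promoters that approach the parent. Also, do not expect the flat host to grow normally afterwards, because treated ΔwaaG can stall for hours.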